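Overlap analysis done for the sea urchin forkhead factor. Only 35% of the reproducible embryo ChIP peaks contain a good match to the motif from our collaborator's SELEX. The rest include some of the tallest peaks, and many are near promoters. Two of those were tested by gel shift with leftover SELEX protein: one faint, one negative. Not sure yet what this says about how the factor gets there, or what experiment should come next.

My best bet is a mixture of direct binding at the motif peaks and indirect or artefactual signal at many of the promoters. A 35% match rate isn't unusual, and peak height doesn't establish direct binding. The possibilities, likeliest first, are these:

1. Some tall peaks reflect open, highly transcribed chromatin, which comes down reproducibly in many ChIPs. I'll compare them with stage-matched input, IgG, ATAC and unrelated ChIPs, and set aside those that appear regardless of antibody.
2. My cutoff misses weak or alternative sites, which would fit the faint shift. I'll rescan 50 bp either side of each summit at a lower threshold, against GC-matched promoters, and ask for earlier SELEX rounds, since some forkheads recognize a second motif.
3. A partner tethers the factor or stabilizes it on poor sites. I'll run STREME and CentriMo on the motif-poor peaks, where another family's motif centred on the summits would suggest a candidate.
4. The antibody recognizes another protein, which a second antibody or tagged factor would expose.

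That reanalysis comes first, because it only takes a day or two. The two shifts say little until I know the leftover protein is active and whether it is full length. I'll titrate it from about 1 to 500 nM against a SELEX consensus probe, three motif peaks and six motif-poor summits, using unlabelled consensus and mutant competitors. Specific shifts would show that the motif scan is missing real sites.

The experiment that best tests recruitment is to inject mRNA for tagged wild-type factor or a recognition-helix mutant, at low, matched protein levels, then do ChIP-qPCR on about a dozen peaks alongside uninjected embryos. Motif peaks should disappear with the mutant. Motif-poor peaks that also disappear probably need DNA contact, those that persist suggest tethering, and anything in the uninjected sample is background. Tagged nuclear GFP will control for sticky promoters. If I can't inject enough embryos, I'll try CUT&RUN on dissociated cells.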